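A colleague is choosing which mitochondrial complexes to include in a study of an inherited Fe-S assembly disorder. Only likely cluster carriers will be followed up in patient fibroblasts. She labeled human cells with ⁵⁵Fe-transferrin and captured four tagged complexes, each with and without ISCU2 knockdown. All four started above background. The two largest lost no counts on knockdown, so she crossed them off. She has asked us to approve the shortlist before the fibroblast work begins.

Most people would rank the candidates just as she did, by how much label disappears without ISCU2. That ranking could discard the very complexes that matter to the disease. ISCU2 loss makes mitochondria hoard iron, and probable aggregates can replace or exceed the signal lost from clusters. The two exclusions should be marked unresolved.

To settle them, she should deplete each complex's proposed ligating subunits, accounting for all its clusters, and capture it through a nonligating subunit. An unrelated mitochondrial bait with the same tag supplies the baseline. Cellular iron should stay steady, which she must verify as lysate counts per milligram. A complex returns to the list if its resin counts per milligram of input drop toward baseline. Blots of bait and partners will show whether disassembly contributed, and the result supports specific iron binding without identifying a cluster type.

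The interference has not appeared consistently across labs. Comparing lysate iron and baseline-bait counts with and without ISCU2 will tell her whether it affects her own preparations.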